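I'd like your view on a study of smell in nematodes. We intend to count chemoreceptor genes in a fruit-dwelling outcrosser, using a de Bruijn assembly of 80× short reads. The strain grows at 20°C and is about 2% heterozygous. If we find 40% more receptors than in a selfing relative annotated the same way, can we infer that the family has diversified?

Your count depends on telling two versions of one item from two separate items. Software working from resemblance can err either way, probably splitting versions that differ a lot and fusing items that differ little.

For you, those are alleles and paralogs. The selfer has few allelic differences to split, so false gains would fall mainly on the outcrosser and look like sensory adaptation.

Heterozygous short-read assemblies can fragment over a minor setting change, swelling by around half while losing true sequence. Even contiguous ones can hide local expansion and collapse that cancel in total length. So assemble under several adjacent settings, map the reads back, remove duplicates and call variants. Take as your best the contiguous assembly closest to the raw k-mer estimates of size and heterozygosity. Compare receptor regions between it and the others at 98% identity, counting each reference base once, and relax to about 80% to seek collapsed paralogs. Longer regions with lower depth and heterozygosity suggest expansion, and the reverse suggests collapse. Count receptors as gains only where both measures sit near their expected values.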